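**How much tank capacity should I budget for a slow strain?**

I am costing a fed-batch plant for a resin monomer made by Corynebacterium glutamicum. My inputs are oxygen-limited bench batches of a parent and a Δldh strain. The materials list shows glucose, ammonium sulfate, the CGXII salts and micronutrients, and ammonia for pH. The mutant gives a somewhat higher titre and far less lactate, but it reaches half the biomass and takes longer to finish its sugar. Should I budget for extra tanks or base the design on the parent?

**Accepted answer**

Ask the lab to test both strains with urea before you size anything. Your materials list has none, and in that medium a Δldh strain can lose about half its growth, then regain nearly all of it when urea is supplied. Treating the slowdown as an unavoidable redox penalty could buy you unnecessary tanks or cost you the better producer.

Request replicated runs of each strain at zero and 5 g/L urea, sterilised by filtration and used alongside the existing ammonium sulfate. If the budget covers one mutant batch, spend it on the supplemented one. Specify equal agitation, aeration and working volume, because 0 ppm oxygen does not define a transfer rate. The operators will need acid available for a possible early rise in pH.

Have them report ammonia consumption, leftover ammonium, amino acids and organic acids. For your spreadsheet, nitrogen arriving through pH control is roughly 14 × (lactate + acetate + 2 × succinate) g/L, with each acid in mol/L. Your low-lactate strain is therefore probably being fed less nitrogen. Do not cancel the test because the balance shows a surplus, though. CO2 from urea might also help regenerate NAD+ through succinate. The actual mechanism is unproven, and the lab can investigate by supplying equivalent ammonium or bicarbonate in separate vessels.

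For now, keep candidates according to titre divided by dry biomass at a matched time, provided their absolute titre is useful. Your mutant looks good on both counts. Do not multiply that ratio by the parent's biomass to forecast output, since much of the apparent advantage can disappear as growth recovers.

Once growth and glucose uptake are near parental values and the mutant still produces more, commission a fed-batch comparison in that same medium. Use its titre, yield and volumetric productivity to choose the strain and size the tanks. Update purification costs too, as succinate could be around double the parent's and acetate may also be higher.

Mark the estimate as provisional until then. Experience with this rescue is limited to one product and background, the dose is unoptimised, and your monomer needs testing at several oxygen supplies.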